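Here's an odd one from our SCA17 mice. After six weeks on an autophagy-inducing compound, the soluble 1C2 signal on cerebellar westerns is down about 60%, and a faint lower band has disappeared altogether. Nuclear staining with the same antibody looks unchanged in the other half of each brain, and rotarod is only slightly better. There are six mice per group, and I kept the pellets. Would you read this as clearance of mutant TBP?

Not yet. You have less soluble mutant TBP, but unchanged nuclear staining suggests that the accumulated pool persists. My best bet is a fall in the soluble pool alone, since autophagy has poor access to nuclear aggregates. The alternatives are a shift into insoluble material or reduced expression. The faint band may simply have dropped below detection, and rotarod with six per group can't settle this.

Your pellets are the quickest test. Treat them with Benzonase, resuspend in 2% SDS and run a dilution series on a cellulose acetate filter trap. Also dissolve a portion in formic acid, dry it and blot it beside the supernatant, loading equal tissue equivalents. Probe with both 1C2 and an N-terminal TBP antibody, because aggregation can mask the polyglutamine epitope.

Less pellet signal would support a real reduction in burden, unchanged signal would mean only soluble lowering, and more would suggest redistribution. Check mutant TBP mRNA by qPCR, and calbindin in case Purkinje cell loss contributes. Repeat the staining with more dilute antibody and score it blind, since saturation can hide a change.

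If total protein falls while mRNA holds, clearance becomes a reasonable reading, although attributing it to autophagy needs a flux experiment, such as lysosomal blockade in treated cells. For now, report it as reduced soluble mutant TBP.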